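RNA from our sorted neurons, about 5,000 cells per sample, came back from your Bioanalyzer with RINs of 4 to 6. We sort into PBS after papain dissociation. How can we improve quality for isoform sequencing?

Sort straight into lysis buffer, since papain-stressed neurons leak and degrade RNA while waiting in PBS. Use 350 microliters of RLT Plus with 1% beta-mercaptoethanol, vortex, freeze on dry ice, and extract with RNeasy Plus Micro. If the sorted volume exceeds about 35 microliters, use TRIzol LS at three volumes per volume of sample.

Next, minimize papain time, triturate gently, keep cells cold afterward, and gate on live, DAPI-negative cells. Use a 100 micron nozzle at about 20 psi.

On a pilot, compare RNA from tissue, dissociated cells and sorted cells to locate the damage. Check the Pico traces too, because RIN is unreliable near the detection limit.

Aim for RIN 8 for long reads. If you can't pass 7, random-primed short-read libraries will still measure exon inclusion.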